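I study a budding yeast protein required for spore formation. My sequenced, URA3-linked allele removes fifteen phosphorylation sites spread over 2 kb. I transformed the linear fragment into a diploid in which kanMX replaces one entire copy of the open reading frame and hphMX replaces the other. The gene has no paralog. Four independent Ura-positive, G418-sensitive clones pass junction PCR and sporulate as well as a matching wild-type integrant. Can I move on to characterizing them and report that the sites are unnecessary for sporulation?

Best answer: The standard approach is to sequence the construct, select for marker replacement, confirm the junctions, and score the phenotype. Its weakness is that none of those checks reads the substitutions after integration. When the recipient diploid retains a wild-type copy, recombination or repair can put wild-type codons back into the incoming allele. A partly reverted strain may then look healthy, so in that design you must sequence the whole gene from the final haploids, and turn to a centromeric plasmid if sites keep disappearing.

Your diploid, however, had both open reading frames completely removed, and there is no paralog. Your fragment was the only source of coding sequence in the cell. With no wild-type template, that route to reversion is closed, and the standard approach is appropriate.

Carry on as follows.

1. Keep the independent clones and finish your normal strain records, including confirmation that the hphMX deletion remains. There is no reason to rebuild the strains on a plasmid.
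2. Sporulate the mutants alongside the matching wild-type integrant and the untransformed parent. The integrant controls for the marker and for having a single gene copy.
3. Count asci in replicate cultures, and dissect tetrads to measure spore viability.
4. Test whether phosphorylation decreased. For at least three independent samples taken at the same meiotic stage, calculate shifted immunoblot signal divided by total signal for the protein. Divide that fraction by the wild-type fraction from the same gel. Mobility is an indirect measure, and a leftover shift need not mean that the strain is wrong.
5. Check meiotic timing and protein localization, and disable any known parallel pathway to expose milder defects.

You can report that phosphorylation at these fifteen sites is unnecessary for sporulation under your conditions. That statement leaves room for a role at sites nobody has mapped.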